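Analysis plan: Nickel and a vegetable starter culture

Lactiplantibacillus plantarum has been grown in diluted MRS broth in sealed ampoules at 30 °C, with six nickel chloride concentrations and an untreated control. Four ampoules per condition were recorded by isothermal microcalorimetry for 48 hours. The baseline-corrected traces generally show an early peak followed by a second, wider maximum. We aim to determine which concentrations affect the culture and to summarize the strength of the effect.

The primary outcome will be the change in maximal rate and apparent nutrient affinity in each metabolic phase. Early exponential rate will be secondary, because it can remain steady while a later phase changes strongly or the two parameters compensate.

1. We will integrate heat flow P and plot it against cumulative heat H. This removes delays and makes exponential growth linear.

2. Peaks and shoulders will define consecutive phases, which will not be summed. H will run on across boundaries. Transitions and late stress tails will be excluded.

3. Each phase will be modeled as P = r0·H·(H0 − H)/(H0 − H + Hf), with nutrient-saturated rate r0, extrapolated exhaustion heat H0 and half-saturation constant Hf in joules. A non-negligible inoculum's heat equivalent will be added to the leading H.

4. From the peak (Hm, Pm), we will scan s between 0.5 and 1, computing H0 = Hm/s, r0 = (Pm/Hm)·s/(2s − 1) and Hf = Hm·(1 − s)²/[s(2s − 1)]. We will repeat with neighboring peak coordinates and retain the smallest residuals.

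5. Residual standard deviation should be below about 1.5% of peak power, and the first phase's initial slope should match r0·H0/(H0 + Hf). We will vary fitting range and peak height to assess stability. Phases peaking before H0/2 will remain unfitted, and r0 and Hf will be flagged as inseparable near s = 0.5.

6. For every phase and dose, we will report x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control. These compare cultures at the nutrient level that half-saturates the control.

7. We will plot y against x in dose order. Distance from (0.5, 0.5) measures effect strength. A vertical fall indicates reduced maximal rate, a path toward the origin reduced affinity, and a horizontal path compensation. Any y above 0.5 indicates stimulation.

Every IC50 will name its phase and quantity. The model assumes heat tracks biomass within phases, and affinity shifts will not be presented as mechanisms. Supporting toxicity evidence is sparse and agreement between laboratories is untested, so we will check repeatability with an independent culture.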